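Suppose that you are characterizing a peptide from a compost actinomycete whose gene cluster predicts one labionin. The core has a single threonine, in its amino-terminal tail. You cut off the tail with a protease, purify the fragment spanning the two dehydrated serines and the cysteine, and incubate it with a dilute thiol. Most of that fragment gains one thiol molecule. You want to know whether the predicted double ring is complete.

Ask yourselves which double bond could have reacted. A finished labionin peptide can take up plenty of thiol when its ring holds a dehydrobutyrine beside the central residue, probably because the ring distorts it. Our only threonine, however, left with the tail, so this fragment has no dehydrobutyrine. We can draw the textbook conclusion that dehydroalanine remains and most of the material lacks a complete labionin. Proceed as you normally would, using iodoacetamide on a fresh, reduced sample to distinguish a free cysteine from one already tied up in lanthionine.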